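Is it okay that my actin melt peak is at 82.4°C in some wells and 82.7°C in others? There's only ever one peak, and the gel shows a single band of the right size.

Yes, that's fine. A 0.3°C spread is normal and usually reflects slight differences in temperature across the block, or in volume and salt between wells. One peak and one band of the right size are good evidence of a single specific product, so go ahead and use the data, provided your no-template and no-RT controls are clean.

I'd only look again if you saw a shift of about a degree or more, a shoulder or a second peak.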